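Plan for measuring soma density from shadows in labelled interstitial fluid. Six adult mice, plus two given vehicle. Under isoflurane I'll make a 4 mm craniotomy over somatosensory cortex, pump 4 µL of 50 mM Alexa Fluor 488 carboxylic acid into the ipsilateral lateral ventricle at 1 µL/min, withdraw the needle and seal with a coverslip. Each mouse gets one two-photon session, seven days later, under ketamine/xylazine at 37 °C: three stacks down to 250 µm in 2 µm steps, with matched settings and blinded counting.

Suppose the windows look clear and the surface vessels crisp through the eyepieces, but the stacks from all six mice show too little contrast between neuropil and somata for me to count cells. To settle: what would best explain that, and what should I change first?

Somata will appear as shadows only while the fluid around them contains dye, so I need to ask how much remains at imaging. Alexa Fluor 488 carboxylic acid is small, water-soluble and unreactive, with nothing to anchor it in tissue. It spreads readily from cerebrospinal fluid into the interstitium and leaves readily too. Mouse cerebrospinal fluid turns over in roughly two hours, and small interstitial solutes clear over hours. Even with a generous twelve-hour half-life, seven days gives fourteen halvings, leaving less than a ten-thousandth of my 200 nmol. Any dye retained by phagocytic cells would give bright spots without outlining neurons.

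Could the windows be responsible? Dural thickening can degrade two-photon imaging while surface vessels still look sharp. But that should mainly cost me depth, and it would have to erase even shallow contrast beneath six clear windows. Missed ventricular injections are also possible, though six misses are unlikely, and six perfect injections would still have cleared by day seven.

The vehicle mice give me a useful comparison. If the dye has gone, neuropil and perivascular spaces in injected mice should be about as dim as theirs at matched settings. If the problem were optical, I would still expect excess fluorescence near the surface. More laser power would mostly raise autofluorescence, and doubling the dose would buy only one more half-life.

My best explanation is therefore that the dye washed out during the week, and I would first change the interval between injection and imaging. I could image on the day of surgery, or keep the recovery week and deliver dye on the imaging day through an implanted ventricular cannula or the cisterna magna. I would start checking within roughly 30 minutes of injection and collect the stacks once neuropil brightness plateaus, within the first few hours.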